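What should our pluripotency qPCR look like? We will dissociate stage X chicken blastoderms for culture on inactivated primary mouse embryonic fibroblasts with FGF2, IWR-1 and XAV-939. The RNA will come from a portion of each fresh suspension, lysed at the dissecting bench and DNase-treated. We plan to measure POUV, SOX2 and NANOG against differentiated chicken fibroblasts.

Genomic DNA often inflates such signals, but your DNase step addresses that.

A support layer taken from mammalian protocols would ordinarily make me cautious, since an unsuitable one can change the cells being measured. Chicken blastoderm in this medium tends to differentiate on primary mouse fibroblasts, and forms stem-like colonies much more reliably on STO.

Whatever the unknown reason for that difference, the cells must be exposed to the feeder for it to act. Those supplying your RNA are lysed before they reach a well, so you are measuring fresh blastoderm.

Expect clear expression of all three genes, well above the fibroblast reference. Run the qPCR as planned, since the feeder choice cannot affect these samples.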